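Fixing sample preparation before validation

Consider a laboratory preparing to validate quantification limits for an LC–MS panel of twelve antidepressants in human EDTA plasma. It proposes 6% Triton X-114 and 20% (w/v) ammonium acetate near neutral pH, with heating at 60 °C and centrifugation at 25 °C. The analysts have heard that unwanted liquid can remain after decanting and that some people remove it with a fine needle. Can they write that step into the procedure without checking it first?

No. Withdrawal is the first remedy to try, but its benefit has to be established in their own tubes.

Under these conditions, 20–30% ammonium acetate can produce an upper aqueous layer, a middle surfactant-rich phase and a lower aqueous layer. Sufficiently salty water is dense enough to sink beneath the surfactant, although the persistence of water above it is unexplained. Decanting removes only the upper layer. Since a millilitre of mixture yields about 100 µL of extract, every 10 µL retained inflates its apparent volume by about a tenth and dilutes the material on which the quantification limits depend.

The check has four steps.

1. Process spiked plasma at 20% salt, alongside a tube at 10%.
2. Before pouring, count the layers and locate the viscous phase.
3. Where it is in the middle, decant the upper layer. In half of those tubes, also withdraw the lower layer from the tube bottom by microsyringe.
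4. Measure retained volumes, dilute the extracts, and compare recovery and matrix effect across all three treatments.

The larger question is whether the panel needs 20% salt at all. At 10% there are two layers, with the surfactant below, and decanting is sufficient. Doubling the salt near neutral pH adds only about a tenth to average recovery, and tripling it recovers less than either level. Raising the pH to about 10 at 10% salt adds roughly a third.

To work at pH 10.2, add 100 mg ammonium acetate to 250 µL plasma, 50 µL internal standard, 300 µL of 20% Triton X-114 and 400 µL of 25% ammonia. Vortex for 5 minutes, hold at 60 °C for 20 minutes, and spin for 5 minutes at 10,000 g and 25 °C. Decant, then dilute the extract with 500 µL ethanol.

The laboratory should take this alkaline preparation into validation, reserving the four-step check for any drug that demands more salt.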